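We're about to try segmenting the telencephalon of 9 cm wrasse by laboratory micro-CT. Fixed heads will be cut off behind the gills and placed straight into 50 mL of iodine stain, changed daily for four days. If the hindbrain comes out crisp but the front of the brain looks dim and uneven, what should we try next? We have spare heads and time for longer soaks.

When just one part of a CT image is poor, look at what lies beside it. A dense body removes the easily absorbed portion of the beam, and the resulting reconstruction errors spread into adjoining tissue as shadows and streaks.

Your telencephalon will be close to two lenses full of iodine. Their beam hardening could pass for weak staining, and a longer soak would leave it uncured while risking overstaining. Streaks radiating from the orbits would point to them.

Take a fresh head and remove both lenses before it meets iodine, ideally on your first attempt. Incise a little of each corneal margin, cut the lens's ligament and muscle, and lift it out gently, leaving the eye cup behind. Don't open the skull. Keep your daily changes, and scan at each to judge penetration.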